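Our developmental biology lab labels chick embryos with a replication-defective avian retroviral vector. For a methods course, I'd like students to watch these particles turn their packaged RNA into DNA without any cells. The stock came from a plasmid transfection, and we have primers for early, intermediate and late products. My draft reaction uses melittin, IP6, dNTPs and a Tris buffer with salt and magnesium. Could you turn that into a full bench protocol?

The most important change is to include millimolar ribonucleotides in your pilot. In permeabilized murine leukemia virus (MLV), a mix like yours gives little DNA, especially long DNA. This is established for only one MLV buffer system and the mechanism is unknown, so test it on your avian vector before the course.

1. Prepare a 2x mix containing 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP, all from neutralized stocks. For MLV, either ATP or CTP alone at 6.7 mM final can replace these four, but GTP or UTP cannot.

2. Include in that mix 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 80 µM IP6 and 12.5 µg/mL melittin. Nucleotides will exceed magnesium, but do not correct for chelation without testing.

3. Digest leftover plasmid in the stock with DNase, then inactivate the enzyme in a way that spares the particles.

4. Mix 8 µL of particles, 2 µL of water and 10 µL of the 2x mix.

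5. Set up controls separately lacking ribonucleotides, IP6, melittin and dNTPs, plus one containing AZT triphosphate. Each should markedly lower an MLV signal. The first tells you whether your vector shares the ribonucleotide requirement.

6. Hold at 37 °C for 10 hours. Take a time course before extending this, as early and intermediate products can peak and then decline.

7. Column-purify the DNA, run all three qPCRs and confirm long products by endpoint PCR.

8. Tune the conditions using DNA yield. The MLV optima, 40–80 µM IP6 and roughly 3–12.5 µg/mL melittin, are starting points. Avoid selecting for core recovery, because GTP, UTP and excess IP6 can each give well-preserved cores that synthesize poorly.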